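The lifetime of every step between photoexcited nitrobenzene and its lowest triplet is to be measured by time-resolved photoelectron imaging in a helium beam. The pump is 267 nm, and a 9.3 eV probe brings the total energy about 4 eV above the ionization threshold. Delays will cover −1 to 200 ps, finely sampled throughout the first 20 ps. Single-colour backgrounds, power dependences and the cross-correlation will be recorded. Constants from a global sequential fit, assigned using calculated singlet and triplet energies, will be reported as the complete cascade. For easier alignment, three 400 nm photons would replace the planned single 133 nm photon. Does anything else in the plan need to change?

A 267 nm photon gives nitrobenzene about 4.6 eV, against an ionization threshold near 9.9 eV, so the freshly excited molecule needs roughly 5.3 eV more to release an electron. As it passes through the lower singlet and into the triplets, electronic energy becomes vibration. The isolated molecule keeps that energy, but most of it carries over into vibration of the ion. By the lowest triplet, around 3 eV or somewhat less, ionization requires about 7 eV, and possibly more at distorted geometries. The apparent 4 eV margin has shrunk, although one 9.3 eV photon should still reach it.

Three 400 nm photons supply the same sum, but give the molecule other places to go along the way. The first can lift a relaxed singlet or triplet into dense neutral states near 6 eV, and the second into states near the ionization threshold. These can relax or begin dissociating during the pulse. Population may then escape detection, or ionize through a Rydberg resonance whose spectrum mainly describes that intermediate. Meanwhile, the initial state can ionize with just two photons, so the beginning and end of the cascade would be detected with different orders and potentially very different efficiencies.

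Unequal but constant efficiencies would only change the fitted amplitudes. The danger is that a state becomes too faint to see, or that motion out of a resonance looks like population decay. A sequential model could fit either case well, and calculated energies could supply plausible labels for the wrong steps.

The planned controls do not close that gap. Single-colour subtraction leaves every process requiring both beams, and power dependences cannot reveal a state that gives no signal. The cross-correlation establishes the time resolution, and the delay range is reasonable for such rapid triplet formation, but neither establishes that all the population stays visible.

Returning to 133 nm would not establish it either, because the energy budget assumed that every state ionizes to the ground state of the cation. Removing the excited electron leaves the existing hole in place. A triplet with a deep hole would mainly produce a higher cation state, perhaps beyond the reach of 9.3 eV however it is delivered. Seeing the singlets gives no assurance about a triplet of different configuration.

Whether nitrobenzene lingers in such a state is beyond this argument. Limited experimental evidence suggests that a step of several picoseconds in a nitroaromatic can escape this probe energy yet appear with non-ionizing methods, although the deep-hole explanation remains an inference.

The 400 nm probe can be used only as part of a wider plan. Calculate each state's electron energy as 9.3 eV minus the gap to its own correlated cation, at that state's geometry, and flag marginal or negative values. Add 267 nm transient absorption in an alkane to look for an extra step, without treating its lifetimes as gas-phase values. Report the cascade as complete only if neither check exposes a gap.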